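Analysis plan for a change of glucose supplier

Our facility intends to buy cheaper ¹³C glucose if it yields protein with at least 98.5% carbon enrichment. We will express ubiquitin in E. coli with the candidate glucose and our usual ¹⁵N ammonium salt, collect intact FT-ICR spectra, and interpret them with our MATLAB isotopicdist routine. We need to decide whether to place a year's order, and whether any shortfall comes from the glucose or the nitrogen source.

The purchase depends on assigning missing label to the correct element. A carbon deficit and a nitrogen deficit can produce the same envelope shape, with only slightly different centroids. At these enrichments, isotopicdist with altered abundances can move protein peaks by more than 15 ppm, and relaxing the match to accommodate that could make us reject good glucose.

The routine will therefore be qualified first. At complete labeling, its lightest peak must equal the unlabeled monoisotopic mass increased by 1.0033548 Da per carbon atom and 0.9970349 Da per nitrogen atom. At 99%, its centroids must match js-emass. Unless both agree well within 1 ppm, we will substitute js-emass and confirm its fully labeled mass.

With spectra accurate to 1 ppm, we will fit carbon and nitrogen jointly in 0.1 percentage point increments, using a 1 ppm tolerance and minimizing root-mean-square intensity error. Any shortfall will be attributed from that fit. We will order if a sharp minimum inside the grid puts ¹³C clearly above 98.5%.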